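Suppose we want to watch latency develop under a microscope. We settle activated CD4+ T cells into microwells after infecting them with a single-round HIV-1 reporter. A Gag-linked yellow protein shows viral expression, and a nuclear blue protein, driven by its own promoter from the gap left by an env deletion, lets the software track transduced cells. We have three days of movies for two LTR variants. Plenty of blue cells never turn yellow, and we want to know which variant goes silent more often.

First, relocate the blue cassette to a site beyond the second coding exons of tat and rev, around the env/nef junction, even though this costs you Nef. Keep env disabled by its own internal deletion, and leave the splice sites, Rev response element, polypurine tract and 3′ LTR alone.

Why go to that trouble? The gap in env is inside the tat/rev intron, and a cassette there can cut those messages drastically. Without enough Tat, the LTR barely fires. Without enough Rev, the RNA for your yellow protein stays in the nucleus. A microscope will mistake that for latency just as a cytometer would. We don't know whether intron length or promoter interference is responsible, so matching the insert to the size of the deletion is no proven cure.

Second, check your own constructs, because the evidence is narrow and laboratories disagree. Transfect them alongside the unmodified parent, run RT-qPCR for spliced tat/rev, and divide by gag. Then assay tat and rev individually, as the downstream site can disturb them too.

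Third, film a range of inocula. At each, divide the number of blue cells that are also yellow by the number of all blue cells. This active fraction climbs with dose, probably because cells with several proviruses have more Tat. Plot it against the percentage of cells infected, and compare your variants over the range they share. Both quantities are noisy, so fit by Deming regression.

Fourth, keep observing past five days, or you will score late starters as latent.

Finally, provide Tat and Rev in trans, one at a time. Expect Tat to lift the curve and flatten it, and Rev chiefly to restore yellow signal after stimulation. If tat/rev RNA is low and PMA with ionomycin does little, distrust the reporter. Don't be comforted when an activator plus a histone deacetylase inhibitor lights up the field, because that mixture can mask a Tat shortage. And if your question depends on Nef, validate a Nef-retaining version against its parent before believing its movies.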